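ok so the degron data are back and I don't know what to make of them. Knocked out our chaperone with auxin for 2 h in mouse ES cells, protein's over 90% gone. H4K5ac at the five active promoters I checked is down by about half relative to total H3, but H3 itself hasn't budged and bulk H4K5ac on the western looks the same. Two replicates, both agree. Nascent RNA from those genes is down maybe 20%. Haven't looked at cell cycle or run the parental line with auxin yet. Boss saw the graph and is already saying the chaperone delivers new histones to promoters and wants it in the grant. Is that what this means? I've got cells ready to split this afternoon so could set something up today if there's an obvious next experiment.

Not yet. The result fits histone delivery, but also reduced acetylation, a consequence of lower transcription, or an effect of auxin itself. Unchanged H3 doesn't settle it, since old histones could stay put, and a bulk western would miss a local change.

Today, split parental (ideally TIR1-only) and degron cells for 2 h with and without auxin. Repeat the ChIP with total H4 and a silent region added, and give spare wells a 20 minute EdU pulse to check S phase. Include a low-dose triptolide arm to see whether a similar transcriptional dip lowers H4K5ac.

Testing delivery needs ChIP of newly made histone, such as inducible tagged H3.3 switched on after depletion.

For the grant, write "acute depletion reduces promoter H4K5ac in preliminary experiments" and make delivery the hypothesis.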